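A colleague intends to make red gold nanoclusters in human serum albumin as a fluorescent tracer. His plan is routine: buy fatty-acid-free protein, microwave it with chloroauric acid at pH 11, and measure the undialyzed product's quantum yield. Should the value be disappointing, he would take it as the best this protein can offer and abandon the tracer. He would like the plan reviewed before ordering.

The weak point is treating fatty-acid-free albumin as the best case. In the same synthesis with Sigma-Aldrich bovine serum albumin (BSA), giving defatted protein six equivalents of palmitic acid increases quantum yield by about a quarter. The gain is untested in human albumin, so six equivalents is a starting dose, but it deserves a trial before he gives up a project.

His order should also state purity. Among non-defatted bovine products, ≥96% protein gives roughly 30% lower yield than ≥98%. Non-defatted ≥98% is the default for use as supplied, while defatted ≥98% with palmitic acid performs best. I would order defatted human albumin of at least 98% purity and revise the work as follows.

1. Use deoxygenated deionized water for all aqueous solutions, and run the synthesis in triplicate.
2. Combine 1 mL of 40 mg/mL albumin with 1 mL of 10 mM chloroauric acid, stirring hard for 90 seconds.
3. Follow with 0.2 mL of 1 M sodium hydroxide and a further 90 seconds of stirring.
4. Heat for 10 seconds at 150 W in the microwave, then allow 20 minutes at room temperature.
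5. Divide each fresh batch into thirds. One receives about 21 µL of 15 mg/mL palmitic acid in ethanol, another receives the same volume of ethanol, and the last receives nothing.
6. Hold at 4 °C. On day four, bring each to 1 mg/mL protein and measure the 650 nm band under 280 nm excitation, with tryptophan (0.12) as the reference.

If neither addition helps, he should use plain ≥98% protein, and if both help equally, he should credit the ethanol. The result to look for, going by BSA, is a higher yield with palmitic acid. If that portion beats the ethanol control, he should keep the supplement and judge the tracer on that value.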